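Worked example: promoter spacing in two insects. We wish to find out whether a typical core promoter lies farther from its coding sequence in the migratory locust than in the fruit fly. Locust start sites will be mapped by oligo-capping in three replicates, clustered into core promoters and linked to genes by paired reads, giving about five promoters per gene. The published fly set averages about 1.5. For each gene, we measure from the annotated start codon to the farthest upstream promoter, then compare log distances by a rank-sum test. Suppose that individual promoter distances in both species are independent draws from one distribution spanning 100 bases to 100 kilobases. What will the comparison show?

The comparison will show substantially longer distances in the locust, almost certainly with a very small P value if thousands of genes are included, even though typical promoter spacing is identical in the two species.

The cause is the choice of the farthest promoter. Taking a maximum favours long distances, which would be tolerable for this comparison if both species had the same number of promoters per gene. Here, however, a locust gene gets about five chances to draw a long distance, while a fly gene gets only one or two.

To estimate the size of the effect, suppose distances are spread evenly on a log scale from 100 bases to 100 kilobases. The median individual promoter then lies about 3 kilobases away in both insects. The median of the largest of n draws falls at the quantile 0.5^(1/n). For five draws this is the 87th percentile, or roughly 40 kilobases. For an equal mixture of fly genes with one and two promoters, it is about the 62nd percentile, or roughly 7 kilobases. The measurement rule alone has produced about a sixfold difference. Another distribution would change that figure but not its direction.

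Taking logarithms does not help, because it leaves the ranks unchanged, and replication simply reproduces the same bias. The rank-sum test correctly reports that the maxima differ, but our question was about a typical promoter.

We should instead choose one promoter at random per gene, or use all promoter distances with uncertainty estimated by resampling genes. If the farthest promoter is itself of interest, we should compare genes with equal promoter counts. Under the stated assumption, each of these analyses would show no systematic difference between locust and fly.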